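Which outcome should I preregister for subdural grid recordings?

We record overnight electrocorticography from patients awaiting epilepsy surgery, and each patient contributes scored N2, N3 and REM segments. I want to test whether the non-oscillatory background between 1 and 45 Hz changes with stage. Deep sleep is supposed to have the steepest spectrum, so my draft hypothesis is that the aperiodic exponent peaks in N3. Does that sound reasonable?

Best answer: Preregister knee frequency instead. Intracranial spectra usually bend within your range. When the bend moves down, more of the range lies on the falling portion, so a fitted line steepens even though the decay above the bend is unchanged.

Fit log10 P(f) = b − log10(k + f^χ), with oscillatory peaks on top, and calculate the knee as k^(1/χ). Expect it to be much lower in N3 than in N2 or REM. Expect χ to be nearly equal in all three. It follows neither the broadband slope, which is steepest in N3, nor the 30–45 Hz slope, which is often steepest in REM.

Also fit with k = 0, and compare the models within each stage using BIC = N·ln(MSE) + p·ln(N), for N frequency bins and p parameters. Lower is better. R² helps little, because spurious peaks can absorb the bend. Flag knees outside 1–45 Hz and report both exponents.

The evidence for a stable χ is exploratory, so register an equivalence margin and test it in your patients.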